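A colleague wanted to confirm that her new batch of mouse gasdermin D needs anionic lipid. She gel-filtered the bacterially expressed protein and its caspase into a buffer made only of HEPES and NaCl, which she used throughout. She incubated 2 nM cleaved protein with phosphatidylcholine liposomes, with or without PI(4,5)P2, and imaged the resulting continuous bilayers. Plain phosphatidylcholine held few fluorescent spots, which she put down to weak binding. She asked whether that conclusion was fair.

Her reading is sound. Sparse spots can be a buffer artifact when nanomolar gasdermin D meets 1 mM DTT, TCEP or 2-mercaptoethanol, but gel filtration cleared both stocks and she added none afterward. Poor binding is expected without anionic lipid, even for acylated protein. She should report spots per area for each composition, corrected for dilution, and move on to brightness analysis. Not every laboratory finds the same reductant sensitivity, so she should check it side by side if she ever introduces one. This experiment needs no change.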